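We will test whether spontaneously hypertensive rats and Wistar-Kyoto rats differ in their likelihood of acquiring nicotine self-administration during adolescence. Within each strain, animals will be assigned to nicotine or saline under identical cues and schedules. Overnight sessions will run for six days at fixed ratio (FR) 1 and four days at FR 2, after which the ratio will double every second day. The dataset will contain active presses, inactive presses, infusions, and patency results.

Final acquisition status will be assigned after escalation. Low ratios may let rats obtain substantial nicotine without choosing between levers, so exclusion at FR 2 would penalize whichever strain discriminates later.

Training will be scored in moving three-session windows. The intake criterion is a mean above the same strain's concurrent saline upper 95% confidence limit (mean + t × SD/√n, with n controls and n − 1 degrees of freedom). This allows for drug-free responding overnight. The discrimination criterion is an active-to-inactive ratio of at least 2:1.

All rats satisfying intake with patent catheters will enter escalation. Those first satisfying discrimination over three consecutive escalation sessions will be late acquirers and enter the demand analysis, however far price has reduced their consumption. Low training intake or persistent failure to discriminate will define non-acquisition. Catheter failures will be excluded.

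Strains will be compared after FR 1, after FR 2, and with late acquirers included. Because this procedure has little validation, we will repeat the demand analysis without late acquirers and score controls for false positives. A nonsignificant difference will not be read as equivalence.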